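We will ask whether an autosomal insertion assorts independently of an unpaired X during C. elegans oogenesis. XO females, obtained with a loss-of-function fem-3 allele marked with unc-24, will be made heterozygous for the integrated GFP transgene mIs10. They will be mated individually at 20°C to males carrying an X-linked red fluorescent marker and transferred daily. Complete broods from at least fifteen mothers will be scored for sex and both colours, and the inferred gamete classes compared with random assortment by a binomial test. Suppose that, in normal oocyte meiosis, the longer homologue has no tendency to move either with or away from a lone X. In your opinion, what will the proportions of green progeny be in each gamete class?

Loss of fem-3 switches sexual fate, so XO animals make oocytes in which the X has no partner. The mIs10 insertion lengthens one autosomal homologue, and GFP follows its inheritance. Because the paternal X carries red, red males come from nullo-X oocytes, whereas red hermaphrodites and non-red males come from X-bearing oocytes. Zygotes with no X die.

Could the fem-3 background itself distort segregation? It would have to create a link between the insertion and the lone X. FEM-3 acts in sex determination and is not part of the spindle or pairing machinery, and the feminised germline makes functional oocytes, so there is little reason to expect that. Even a change in how often the X is lost would alter only the sizes of the classes.

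I therefore expect about 50% green progeny from both X-bearing and nullo-X oocytes. The nullo-X class loses half its zygotes, but does so regardless of GFP. Fifteen complete broods are a reasonable sample, and the binomial test should show no departure from independent assortment beyond chance.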